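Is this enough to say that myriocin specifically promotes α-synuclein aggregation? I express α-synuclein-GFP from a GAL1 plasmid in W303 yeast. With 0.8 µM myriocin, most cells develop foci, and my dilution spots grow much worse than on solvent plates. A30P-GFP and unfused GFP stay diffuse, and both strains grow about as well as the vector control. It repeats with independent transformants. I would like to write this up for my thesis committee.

You need one more control, an inert protein targeted to the plasma membrane. When sphingolipid synthesis is blocked, membrane-anchored GFP can form puncta in most cells, roughly as often as α-synuclein does. It can also become toxic. A30P, unfused GFP and empty vector barely burden membrane trafficking, so they can all look healthy despite a general defect.

1. Attach the last nine residues of Ras2 or Ste18 to GFP. They must be at the extreme C terminus to be lipidated. Making both is worthwhile because they may reach the membrane differently.

2. Use your GAL1 backbone for everything. If you have room for four strains, choose α-synuclein, anchored GFP, unfused GFP and A30P.

3. In untreated W303, establish that the anchored protein sits at the cell periphery, does no harm and is about as abundant as α-synuclein. An anti-GFP blot will let you compare levels.

4. Give all four strains solvent and the same myriocin series. Include doses below yours, since around 1 µM can already produce strong construct-dependent effects on galactose. Work where unfused GFP cells still grow well.

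5. Count cells with foci at about six hours of induction and assess growth at about three days. Calculate drug growth divided by solvent growth for each strain, and compare α-synuclein with anchored GFP. Analyze foci independently, because widespread foci can accompany very mild toxicity.

If the two behave similarly, tell your committee that myriocin disrupts the handling of membrane-targeted proteins. The foci would then be no evidence of specific aggregation. If α-synuclein suffers more, pursue only the excess as potentially specific. Should the meeting come first, say that any abundant membrane-targeted protein might give your result.

This advice rests on microscopy and qualitative spot tests in overexpressing yeast, and may not extend to neurons. A lipid anchor also differs from an amphipathic helix, so similar behavior does not establish a common mechanism.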